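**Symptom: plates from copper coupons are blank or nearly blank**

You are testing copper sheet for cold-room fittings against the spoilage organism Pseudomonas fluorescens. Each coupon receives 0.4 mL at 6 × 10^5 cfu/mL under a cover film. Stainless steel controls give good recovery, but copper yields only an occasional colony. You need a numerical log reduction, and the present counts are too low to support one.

Try a denser inoculum while holding growth conditions and exposure constant. A copper-binding calculation may predict that the extra cells will abolish most of the kill, but it treats the metal as a fixed dose. For agar-grown E. coli, log reduction can stay about level between 10^5 and 10^9 cfu/mL. Support for this is limited and other laboratories' results are mixed, so you must establish whether it holds for Pseudomonas.

1. **Settle the pre-culture method.** This can matter far more than density. Liquid-grown E. coli is harder to kill than agar-grown, so if you use plates, harvest more plates. Prepare every suspension in 1/500 nutrient broth.

2. **Calculate the reduction.** Use R = log10(control count / copper count), with inert controls incubated equally long.

3. **Pick a provisional density.** Expected survivors = density × film volume × 10^(−R). If R is near 4, then 0.4 mL at 10^8 cfu/mL should leave 4,000 per coupon. Allow for the fraction you plate.

4. **Test whether R holds.** Run 10^7, 10^8 and 10^9 cfu/mL alongside your original density, with at least three independent cultures. Regress R on log10 density and see whether the slope's confidence interval excludes a change that would affect your decision. Coupons without survivors give only lower bounds. Do not compare with old runs, since R can move by about a log between experiments. If R depends on density, report it by density.

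5. **Use time to change R.** Run a time course with your own cells on fresh, identically handled coupons.

6. **Confirm that recovery stops the killing.** Compare a small inoculum's survival in saline, fresh recovery medium and recovery medium pre-incubated with copper. The counts should agree. Full-strength nutrient broth is a sensible first choice.

Record the raised inoculum as a modification of ISO 22196.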